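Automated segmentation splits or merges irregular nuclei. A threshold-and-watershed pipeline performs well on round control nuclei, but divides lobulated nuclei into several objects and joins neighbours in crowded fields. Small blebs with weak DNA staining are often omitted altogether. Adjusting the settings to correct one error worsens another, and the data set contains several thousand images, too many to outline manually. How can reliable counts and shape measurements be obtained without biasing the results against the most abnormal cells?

Replace the watershed with a learned model, such as Cellpose, fine-tuned on your own images. Watershed treats constrictions as boundaries, so no single setting will preserve lobes while separating neighbours. StarDist suits crowded, round nuclei, but its star-convex assumption is poor for deeply lobulated ones.

Correct the pretrained model's output on 20 to 40 fields covering every condition, deliberately including the worst nuclei. Decide beforehand how to label blebs and micronuclei, retrain in a few rounds, and apply one final model throughout. Avoid filtering by circularity or solidity, which discards the phenotype.

Faint blebs may need a better signal. Add lamin A/C staining or a nuclear-targeted fluorescent protein if possible, since blebs often lack lamin B1. For existing images, try an ilastik pixel classifier and assign each detected bleb to its adjoining nucleus.

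Validate against a few hundred nuclei outlined blind in separate fields. Report splits, merges, missed blebs and errors in area and solidity by condition and severity, because good overall accuracy can hide failure on rare shapes. Flag doubtful objects for correction and summarise results per biological replicate.

If errors still differ between groups, manually score a random, blinded sample of about 200 nuclei per condition per replicate. Plating more sparsely next time will also prevent many merges.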